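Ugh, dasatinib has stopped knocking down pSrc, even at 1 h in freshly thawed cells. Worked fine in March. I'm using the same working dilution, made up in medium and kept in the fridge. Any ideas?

My bet is the working dilution. Dasatinib stored in medium can degrade, precipitate or stick to the tube, so make it fresh on the day from frozen DMSO stock.

To check, compare old dilution, fresh dilution and DMSO for 1 hour, including 100 nM fresh drug, which should strongly suppress pSrc. Blot for total Src too. If fresh works, bin the old tube and keep single-use 10 mM DMSO aliquots at -20 °C or below.

If both fail, try new powder or a colleague's stock, and check whether the antibody has changed since March. You want the activating site, Tyr416 (human Tyr419), as the inhibitory Tyr527 site responds less predictably. Total Src may hold steady or rise, which is normal with this drug.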